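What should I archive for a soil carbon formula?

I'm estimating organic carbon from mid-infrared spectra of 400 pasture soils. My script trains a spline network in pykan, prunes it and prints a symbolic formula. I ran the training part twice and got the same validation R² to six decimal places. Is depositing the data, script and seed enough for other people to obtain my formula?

No, deposit the actual coefficients. You checked training, but symbolic conversion can swing from excellent to worthless under one seed, even on a single thread.

To see whether yours does, run around ten seeds and repeat three or more about six times, covering your worst and your published seed and including fresh sessions. Keep every formula. On validation soils, check accuracy and fidelity: 1 − Σ(formula − network)²/Σ(network − mean(network))². Below about 0.5 is a tentative marker of outright failure. Archive failure counts and ranges, distinguishing repeats from different seeds.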